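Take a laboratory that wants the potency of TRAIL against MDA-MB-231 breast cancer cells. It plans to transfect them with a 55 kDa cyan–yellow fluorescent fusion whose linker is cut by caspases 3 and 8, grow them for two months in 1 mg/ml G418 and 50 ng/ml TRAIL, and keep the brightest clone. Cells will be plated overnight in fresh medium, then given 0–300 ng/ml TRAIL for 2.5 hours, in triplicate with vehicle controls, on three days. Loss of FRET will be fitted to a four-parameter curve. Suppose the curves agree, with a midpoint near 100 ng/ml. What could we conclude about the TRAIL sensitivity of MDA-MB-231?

I'll start with what each ingredient does to these cells. The reporter is an extra caspase substrate, so could it compete with natural ones and blunt apoptosis? Caspases turn over many substrate molecules, so I would expect a modest delay at most. A single bright clone could also differ from its parent, perhaps severalfold, which limits generalisation. Lipid from transfection is long gone, and G418 mainly selects for the resistance gene.

The TRAIL in the selection medium is a much larger matter. It does nothing to maintain the plasmid, but it kills TRAIL-sensitive cells, and MDA-MB-231 is a sensitive line. Two months at 50 ng/ml, half the concentration that later gives a midpoint response in only 2.5 hours, is effectively a procedure for deriving resistant cells. Survivors may have fewer surface death receptors, more c-FLIP or weaker caspase-8 activation. Choosing the brightest could add to this if brightness is judged by FRET, which favours uncleaved reporter.

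Would overnight growth in fresh medium undo that? It removes the ligand and may let some receptors return, but it cannot restore the cells that were killed. Agreement across three days would only show that the selected clone behaves consistently.

I would conclude that about 100 ng/ml is the 2.5-hour midpoint for reporter cleavage in a TRAIL-selected clone, and an approximate one, since 300 ng/ml may not define the plateau. Parental MDA-MB-231 is probably more sensitive, by an amount these data cannot reveal. I would rederive the line in G418 alone and compare several clones or a pool with untransfected cells using an independent caspase assay.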